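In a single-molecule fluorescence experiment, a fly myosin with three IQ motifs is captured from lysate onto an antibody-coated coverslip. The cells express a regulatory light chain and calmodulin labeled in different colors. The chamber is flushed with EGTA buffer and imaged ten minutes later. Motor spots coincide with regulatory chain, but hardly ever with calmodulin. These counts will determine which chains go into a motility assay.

The ten minutes without free light chains make this a washed pulldown. Observed occupancy equals initial occupancy times exp(−koff × t), so calmodulin with a one-minute residence time disappears, even if it originally filled most sites in EGTA.

To alter koff, repeat the capture in 1 mM calcium. To allow rebinding, titrate 0–10 µM calmodulin into EGTA motility assays regardless, and titrate regulatory chain separately and alongside it. If calmodulin accelerates movement while excess regulatory chain slows it, provide the latter solely through coexpression and keep calmodulin saturating, without calcium.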